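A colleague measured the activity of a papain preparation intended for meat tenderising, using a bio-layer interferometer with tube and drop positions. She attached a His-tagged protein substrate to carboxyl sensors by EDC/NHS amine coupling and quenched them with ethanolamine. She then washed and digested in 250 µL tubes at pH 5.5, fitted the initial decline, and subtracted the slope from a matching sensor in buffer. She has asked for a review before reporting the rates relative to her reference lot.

Her procedure is sound, and she can keep it in tubes.

A His-tagged substrate at pH 5.5 deserves a second look when the tag is what holds it to a Ni-NTA sensor. Acid loosens that attachment, and protein escaping into a tube is mistaken for digestion. Such assays need their final wash and proteolysis in 4 µL drops, where net leaching essentially stops. Here the substrate is joined to the sensor by covalent amide bonds, which are stable at this pH. The tag plays no part in holding it, so drops would correct nothing.

She should calculate each rate as −Δsignal/Δtime over the early linear region, subtract the tube blank's rate as she has done, and divide by the corrected rate for the reference lot. The ordinary checks still apply. Each run needs a fresh sensor with comparable loading, the wash and enzyme buffers should match, and the rate should be proportional to papain concentration. Signal left at the end is expected from fragments that remain attached. With those checks met, she can report the relative activities.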